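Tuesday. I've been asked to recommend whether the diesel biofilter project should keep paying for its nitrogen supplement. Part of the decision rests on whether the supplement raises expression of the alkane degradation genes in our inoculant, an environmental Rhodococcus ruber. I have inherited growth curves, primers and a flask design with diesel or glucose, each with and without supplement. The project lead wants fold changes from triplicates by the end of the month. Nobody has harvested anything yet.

Working backwards, I need twelve intact RNA samples before I can recommend anything. My instinct with a mycolic acid envelope is the steel bead mill, but that would leave most samples empty or degraded. Extra beating or guanidinium won't rescue them. What works is lysozyme at a very high concentration, followed by silica.

First I'll spin down about 10 mg of wet cells per flask and drain them completely. Soft clumps from alkane growth can go straight on. Only dense, fatty aggregates would need 500 µL of 0.1% Tween 80 followed by 500 µL of 0.5% NaCl.

Next comes the part I mustn't trim: 100 µL of 40 mg/mL lysozyme, at 37 °C, for the whole hour. That is 4 mg per tube, so I should check our stock. SDS buys me nothing.

Then I'll add the column kit's lysis buffer and follow its protocol. If columns run short I'll order more, because switching to TRIzol would probably waste the digests. DNA carryover can be heavy, so everything gets DNase and a no-RT control.

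I'm hoping for a few hundred ng/µL in 50 µL, with A260/280 over 1.8 and A260/230 at 2.0 or higher. On the gel, 23S should be about 1.4–1.5 times as bright as 16S. I'll discard anything smeared or at a ratio of 1 or below.

The method has a narrow evidence base, so I'll pilot our kit on both substrates and estimate the pass rate, p. Hydrophobicity won't predict it for me. Assuming independent failures, my chance of at least three good preparations from four is p⁴ + 4p³(1 − p). At 0.9 that's about 95%, and sixteen flasks will do. Near 0.8, I'll grow twenty.

One worry remains. The supplement's effect could be small, and I don't know what an hour's digestion does to these transcripts. I'll compare against cells stabilized at harvest before basing a spending decision on it.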